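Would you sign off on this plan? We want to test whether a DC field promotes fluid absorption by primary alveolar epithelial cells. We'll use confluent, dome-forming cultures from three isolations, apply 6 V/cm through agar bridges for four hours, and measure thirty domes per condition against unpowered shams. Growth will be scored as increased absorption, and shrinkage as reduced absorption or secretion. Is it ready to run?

Your scoring rule assumes that the treatment changes what enters a reservoir while leaving its edges alone. Where a treatment also acts on those edges, escape can outpace entry, and increased filling is recorded as a loss. Shams won't expose this, because switching off the treatment removes both effects together.

The edges of your reservoirs are cells in a sheet, and DC fields can steer whole sheets across a dish. In kidney cultures this turns dome inflation into deflation, probably through mechanical failure at the rim. Whether alveolar cultures do so is an open question, but if they do, all three isolations could agree that the field suppresses absorption when it actually promotes it.

I would hold the main run until you know whether migration could be reversing your readout. Film flat regions at 6 V/cm. If they drift along the field, try partial PI3K inhibition with LY294002, adjusting the dose until the drift stops. Kidney cells stall near 25 µM, and their domes then inflate, but doubling that dose reverses their travel. Give your chosen dose an hour ahead and throughout, and run field and sham with and without it.

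Measure motion around every dome, fixing the allowable speed from shams before you see any volumes. Score only stationary regions against matching shams, and exclude leaks before calling any remaining shrinkage secretion.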